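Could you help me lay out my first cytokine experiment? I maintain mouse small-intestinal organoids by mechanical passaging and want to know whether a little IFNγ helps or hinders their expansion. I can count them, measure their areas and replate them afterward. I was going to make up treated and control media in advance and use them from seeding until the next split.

Make one change above all, which is to seed everything without cytokine. Newly disrupted fragments are wounded, and as little as 0.25 ng/mL IFNγ reduces how many become organoids. They tolerate the same dose once they have rested for 90 minutes. Treating from seeding would bias you toward concluding that IFNγ hinders expansion, and normalizing to vehicle cannot remove an interaction between injury and treatment.

On day 0, write down when you disrupt the cultures. From a single suspension, plate roughly 100 fragments in each 30 µL Matrigel dome. After gelling, add 500 µL of plain ENR, the medium containing EGF, Noggin and R-spondin.

On day 1, after an identical rest for every well, count the established organoids. Then feed with ENR containing 0.25 ng/mL IFNγ or vehicle, and replace these media on day 3.

On day 5, go back to plain ENR. IFNγ stimulates proliferation at first, but Lgr5-positive stem cells decline with five days of treatment. Stopping at four is a working compromise without a guarantee.

On day 6, record number, which mainly reflects establishment and survival, and area, which reflects growth.

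On day 7, passage every well at the same ratio. Count three days later and calculate relative growth = treated count / vehicle count.

The recovery time rests on one laboratory's work, and the shortest adequate wait is unknown, so pilot it in your line. Add IFNγ and vehicle arms dosed immediately, and calculate establishment = viable organoids / fragments seeded. If only immediate IFNγ lowers it, the toxicity depends on injury. If delayed IFNγ also does, rest the fragments longer or use less.

Unchanged counts in full ENR would be unsurprising. Growth support can emerge when you leave out EGF and add an EGF-neutralizing antibody. You can also combine IFNγ with 10 ng/mL IL-10, alongside IL-10 alone. Delay IL-10 too, since immediate addition inflates establishment and does not prevent the early IFNγ damage.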